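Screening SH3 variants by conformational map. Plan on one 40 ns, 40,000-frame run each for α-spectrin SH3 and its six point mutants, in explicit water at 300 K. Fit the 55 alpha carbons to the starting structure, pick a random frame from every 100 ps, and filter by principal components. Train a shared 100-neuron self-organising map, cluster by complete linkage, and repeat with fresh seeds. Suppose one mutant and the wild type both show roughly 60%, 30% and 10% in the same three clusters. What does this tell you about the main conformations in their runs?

My first question is whether keeping one frame per 100 ps could distort the populations. That leaves 400 frames per run, spread evenly through time, and random selection within each window samples a conformation in proportion to its occupancy. The extra error from thinning is roughly two or three percentage points at most for these clusters. A state occupying 10% of a run accounts for 4 ns and should supply about 40 frames, whether it comes as one long visit or many brief ones. I could miss something well below 1%, but that would not be a main conformation.

Next I wonder whether filtering and clustering could merge different structures. Principal components retain the largest motions, which are the ones that distinguish major backbone conformations, and 100 neurons give ample resolution for three groups in such a small domain. Because the map is shared, a cluster means the same thing for both proteins, and fresh seeds expose unstable boundaries. Subtle shifts within a cluster could remain, but a large, well-populated rearrangement is unlikely to be hidden.

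I also consider that 40 ns may miss slow transitions from the starting structure. That matters for equilibrium populations, but it does not affect a description of what these runs contained.

So I would conclude that the mutant and wild type visited the same three main alpha-carbon conformations in about the same proportions, with one dominant, one secondary and one minor. At this resolution, the screen shows no redistribution by that mutation during the simulated 40 ns.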